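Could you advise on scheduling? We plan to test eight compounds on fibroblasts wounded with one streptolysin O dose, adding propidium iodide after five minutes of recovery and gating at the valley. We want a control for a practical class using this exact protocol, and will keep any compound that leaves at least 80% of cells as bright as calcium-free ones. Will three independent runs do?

Labelling of cells that go on to reseal needn't concern you, since the dye comes afterwards. Your gate does recognise only severe cases, and such thresholds undercount mild ones. Partly resealed cells can sit below the valley, making a weak inhibitor appear inactive. Experience is mixed across labs, so check that against no-toxin histograms if you ever study partial inhibition.

It may well happen with some of your eight, but it can't change your selection. You require cells as bright as the calcium-free sample, and a faintly stained cell misses that standard wherever the gate lies. Nor would a compound that acts only at earlier times serve your class.

Schedule the three runs as planned, each with vehicle and calcium-free tubes. Keep the single dose, five-minute recovery and valley gate, and choose a compound that reaches 80% every time.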